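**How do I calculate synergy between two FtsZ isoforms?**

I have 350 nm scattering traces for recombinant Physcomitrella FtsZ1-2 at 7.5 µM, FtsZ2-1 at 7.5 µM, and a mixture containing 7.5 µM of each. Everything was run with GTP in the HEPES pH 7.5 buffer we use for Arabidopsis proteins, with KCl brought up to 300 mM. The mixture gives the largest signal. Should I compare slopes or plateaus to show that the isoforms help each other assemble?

**Best answer**

Either number could report precipitation as cooperation. Unlike Arabidopsis FtsZs, these two aggregate around neutral pH, and added KCl also drives them out of solution. Aggregates scatter light, so no reanalysis will reliably recover assembly from those traces. Imitating the stroma won't help either. Changing the buffer is the main repair.

1. Express each isoform with a cleavable N-terminal His₆-SUMO tag, omitting the first 86 residues of FtsZ1-2 or 42 of FtsZ2-1. Autoinduce at 22–25 °C.
2. From cell breakage onward, use 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Set the pH with KOH, since sodium is inhibitory. Cut off the tag with 0.5 mM GDP present.
3. Before gel filtration, exchange small portions into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Centrifuge, measure the supernatant protein, and take the better condition for each isoform. It isn't clear in advance which will win.
4. Do all assembly in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol** at 25 °C. Take a baseline, add 5 mM GTP, and record at 350 nm. Don't lower the pH or add potassium to hurry it.
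5. Match total protein. Your mixture had double, so compare 3.75 µM of each against 7.5 µM of either alone.
6. Verify that filaments require GTP. At 5–10 minutes, put samples with and without it on grids for 30 seconds, leaving the glycerol in. Wash three times with water and stain with 2% uranyl acetate.

Then compare lag times. A reproducibly shorter lag than either single isoform would support cooperation. Heights are harder to interpret, because FtsZ2-1 scatters more strongly anyway.

The solubility evidence behind this recipe is qualitative, so pilot your constructs at small scale, and state that your conclusion applies at pH 10.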